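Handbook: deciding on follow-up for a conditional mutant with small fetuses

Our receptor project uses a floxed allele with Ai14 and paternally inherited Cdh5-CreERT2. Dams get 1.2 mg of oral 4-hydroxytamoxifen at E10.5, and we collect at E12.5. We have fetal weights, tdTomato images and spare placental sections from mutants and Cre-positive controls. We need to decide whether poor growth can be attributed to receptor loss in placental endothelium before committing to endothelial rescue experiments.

1. **Include trophoblast among the possible sites of deletion.** Moving from maternal to fetal blood, expect labeled sinusoidal giant cells, labeled syncytiotrophoblast I (SynT-I), unlabeled SynT-II, and mostly labeled endothelium. About 70% of hematopoietic progenitors are labeled, as is invasive trophoblast around decidual vessels. Poor growth could therefore begin in trophoblast. Paternal Cre is no safeguard, because trophoblast belongs to the conceptus.

2. **Confirm the dosing date.** Timing changes the targets. An E7.5 pulse reaches few labyrinth endothelial cells or progenitors, but most fetal macrophages, most parietal giant cells and some junctional zone trophoblast.

3. **Stain tdTomato with both MCT1 and MCT4.** They mark SynT-I and SynT-II respectively, so MCT4 alone tests only the spared layer. Use confocal imaging to separate the layers, and locate vessels with Endomucin or CD34 on adjacent sections. Red signal on the maternal side of MCT4 should match SynT-I or large-nucleated giant cells.

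4. **Score cells by their markers.** Divide reporter-positive, marker-positive cells by all marker-positive cells, using length or area for syncytia. Measure vessels from the endothelial stain, since tdTomato overestimates them. For progenitors, require c-Kit, nuclear RUNX and a position inside a fetal vessel, because giant cells also express c-Kit.

5. **Test receptor loss in trophoblast and endothelium.** Use a validated antibody or a probe for the floxed exon. Ai14 recombines readily, so red fluorescence does not prove deletion.

6. **Decide from the deletion pattern.** If trophoblast loses the receptor, keep both explanations open. If it retains or never expresses it, and endothelium loses it, endothelial rescue is reasonable. The pulse also reaches embryonic vessels, including the aorta, so neither the defect nor labeled progenitors need originate in the placenta.

7. **Verify the pattern in our colony.** Evidence is sparse, and the completeness of trophoblast labeling is unknown. Repeat step 3 whenever the dose, stage, reporter or Cdh5 line changes.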